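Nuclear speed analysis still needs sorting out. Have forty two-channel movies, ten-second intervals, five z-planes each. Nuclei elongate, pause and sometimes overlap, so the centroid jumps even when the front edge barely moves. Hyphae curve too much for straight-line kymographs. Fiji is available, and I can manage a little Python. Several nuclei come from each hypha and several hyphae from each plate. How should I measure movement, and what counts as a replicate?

Measure each nucleus's front and rear edges as distances along the curved hypha, and treat independently grown and treated plates as your replicates.

1. In Fiji, make maximum projections and correct any stage drift. Keep the stacks for resolving overlaps.

2. Draw a spline-fitted segmented line along each hypha, about one hypha wide, then use Straighten on the movie and make a kymograph from that.

3. Trace both edges. The front gives advance, the rear shows whether the whole nucleus follows, and their separation gives elongation. Define the front as the tipward edge throughout.

4. End tracks at overlaps you cannot resolve, and record how many you lose.

5. Report net velocity, time paused and speed while moving. Calculate speeds over about 30 seconds, and set the pause threshold above the jitter of stationary nuclei. Measure tip growth too, since nuclei also drift with the cytoplasm.

6. Average nuclei within hyphae, then hyphae within plates, and compare plate means, ideally from at least three days. A mixed model with hypha nested within plate is an alternative for uneven sampling.

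Do five movies by hand first. If that is too slow, use Python to find each edge at half-maximum intensity in the straightened profiles, and check it against your manual traces before running all forty.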